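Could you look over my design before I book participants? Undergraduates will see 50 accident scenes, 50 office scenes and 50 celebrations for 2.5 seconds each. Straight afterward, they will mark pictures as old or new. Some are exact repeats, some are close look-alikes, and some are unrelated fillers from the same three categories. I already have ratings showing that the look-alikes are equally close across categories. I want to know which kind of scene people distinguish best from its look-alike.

Change the answers to "old" (identical), "similar" (resembles a studied picture) and "new" (entirely new), and explain them identically to everyone. With two choices, someone who spots a moved ambulance presses the same key as someone who never recalls the accident. Your closeness matching cannot separate those people.

Within each participant and category, take the proportion of look-alikes called "similar" and subtract the proportion of fillers called "similar". Compare these scores by repeated-measures ANOVA. Give no credit for calling look-alikes "new", since that scoring can favor neutral scenes even when "similar" scoring favors emotional ones.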